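How do you know that a sample is still where you put it?

Gene-delivery vectors can be dried in tiny islands, so that cells settling on each receive a single construct. Washing just before or after seeding can put constructs on the wrong islands, possibly because the current shifts vector or newly settled cells.

Intestinal crypts, the glands of the gut lining, stay on their dish in ordinary assay buffer but can release their grip without magnesium, probably because adhesion depends on it. Washes then remove them, and less hormone is detected.

Both procedures trust an attachment made under one set of conditions to survive another.

**Exercise**

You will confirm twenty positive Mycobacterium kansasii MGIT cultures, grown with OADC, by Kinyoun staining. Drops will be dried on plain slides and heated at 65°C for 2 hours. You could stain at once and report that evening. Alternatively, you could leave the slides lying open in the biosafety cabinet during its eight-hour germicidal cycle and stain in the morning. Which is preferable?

**Solution**

A deposit made by drying is about to be flooded, and anything weakly bound can travel with the liquid. The smear is the counterpart of the islands and crypts, and the staining rinses are the washes. As with the crypts, the signal drops: slides stained at once will undercount, and some positive cultures may be called negative. An array can go unrinsed and crypts can keep their magnesium, but this smear has to endure its solutions.

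Wait until morning. Albumin and heat anchor mycobacterial broth smears poorly. The lamp's UV-C makes the roughly 0.5% albumin from OADC an effective adhesive, probably by linking it into a film that traps cells. Leave the heat-fixed slides uncovered and smear side up in the closed cabinet for at least 4 lamp hours. If the report cannot wait, use a crosslinker for 10 minutes at about 3.5 mW/cm² before staining.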